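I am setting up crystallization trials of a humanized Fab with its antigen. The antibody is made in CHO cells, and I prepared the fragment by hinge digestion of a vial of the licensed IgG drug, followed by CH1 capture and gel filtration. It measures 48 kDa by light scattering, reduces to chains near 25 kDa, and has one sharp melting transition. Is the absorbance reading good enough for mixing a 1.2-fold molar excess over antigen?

A hasty answer would tell you to discount the concentration for hidden heavy-chain dimers, and you would end up adding more Fab than you intended.

That contaminant arises during expression. Certain humanized heavy chains slip past the chaperone BiP and leave the cell joined to each other. When Fab is expressed directly from separate chains, the resulting Fd (VH-CH1) homodimer binds CH1 resin and looks like Fab by light scattering, gels and melting. In that setting, your measurements could not tell you how much of the protein was Fab.

You started with a licensed IgG drug, whose assembly and purity were verified before release. Cutting its hinge frees arms that are already correctly paired, so there is no reason to apply a correction.

Convert A280 to molarity using the extinction coefficient of the Fab, and add 1.2 moles per mole of antigen binding sites. Incubate the mixture, separate the complex from spare Fab by gel filtration, and concentrate the complex peak for your screens.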